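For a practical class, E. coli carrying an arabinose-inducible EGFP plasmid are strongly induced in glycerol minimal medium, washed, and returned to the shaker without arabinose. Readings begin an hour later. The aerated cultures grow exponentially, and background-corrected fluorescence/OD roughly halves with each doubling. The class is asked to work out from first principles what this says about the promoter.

Let c be fluorescence per biomass, produced at rate p and diluted by growth at rate μ. Then dc/dt = p − μc, so p = c(μ + s), where s is the slope of ln(c).

Equating p with promoter output can fail for heavily expressed EcFbFP or PpFbFP in minimal medium, where degradation and perhaps scarce flavin reduce the signal. These cells contain EGFP, which is stable, flavin-independent and supplied with oxygen, so the usual interpretation holds.

Halving every doubling gives s ≈ −μ, hence p ≈ 0. The promoter has switched off.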